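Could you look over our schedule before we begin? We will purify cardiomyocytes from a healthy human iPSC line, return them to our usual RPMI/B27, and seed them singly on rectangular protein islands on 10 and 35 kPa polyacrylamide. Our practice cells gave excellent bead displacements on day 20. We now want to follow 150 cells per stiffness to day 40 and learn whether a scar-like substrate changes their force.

Force rankings at day 20 can reverse by day 40. Cells returned to glucose start out bigger and stronger, then lose force and die sooner, most markedly on stiff substrates. Your schedule could therefore exaggerate the apparent harm of 35 kPa.

Skip glucose recovery entirely. Purify, replate and maintain in glucose-free RPMI 1640 plus glutamine, B27 with insulin and 4 mM sodium DL-lactate, feeding on alternate days. Not every lab sees this benefit, so keep some glucose-fed gels at each stiffness and compare force and retention to the end.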